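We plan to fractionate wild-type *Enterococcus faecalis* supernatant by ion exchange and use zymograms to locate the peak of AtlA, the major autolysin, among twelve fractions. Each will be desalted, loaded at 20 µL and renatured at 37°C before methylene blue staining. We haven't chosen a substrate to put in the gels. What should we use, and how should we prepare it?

Best answer: Salt from the gradient would be most people's concern, but your desalting deals with that.

What I would ask is whether your target can produce the visible effect, since assays that need wholesale breakdown miss agents that do only slight damage. Minor hydrolases can be invisible on parental walls, probably because the cross-linked mesh outlasts their few cuts. Hunting for those calls for a less cross-linked derivative of the same strain, tested with and without wall polymers.

That difficulty requires an enzyme too weakly lytic to clear normal walls. You want the peak of AtlA, just the sort of strongly lytic enzyme that parental substrates display well.

Use your ordinary wild-type cells. Harvest in exponential phase, wash, autoclave and cast at about 0.2% weight/volume. Renature in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton for about 36 hours, then stain and keep the fractions with the strongest AtlA bands.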